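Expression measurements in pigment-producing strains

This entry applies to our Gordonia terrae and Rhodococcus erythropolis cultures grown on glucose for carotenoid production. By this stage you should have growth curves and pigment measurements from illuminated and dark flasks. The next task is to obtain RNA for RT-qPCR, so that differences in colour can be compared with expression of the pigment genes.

1. Pellet about 10 mg of wet cells and drain completely, because leftover medium dilutes the enzyme.
2. **Suspend in 100 µL of 40 mg/mL lysozyme and hold at 37 °C for a full hour.** This step matters most. The mycolic acid envelope can withstand a brief, weak treatment, but this dose works almost every time.
3. Leave out SDS and steel beads. The detergent brings no clear gain, and beating usually leaves RNA damaged or unrecovered.
4. Add the column kit's lysis buffer and complete the silica purification. Do not switch to TRIzol, which is unlikely to give intact RNA after this digestion.
5. Apply DNase and include controls without reverse transcriptase, since plenty of DNA can carry over.
6. Run a gel, because absorbance cannot establish integrity. Look for a 23S:16S intensity ratio around 1.4–1.5. Smears or ratios of 1 or below suggest degradation.
7. Pilot each new strain and medium, as the supporting evidence is narrow. Before interpreting modest or fleeting light responses, compare with cells stabilized at harvest, since transcripts might change during step 2.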